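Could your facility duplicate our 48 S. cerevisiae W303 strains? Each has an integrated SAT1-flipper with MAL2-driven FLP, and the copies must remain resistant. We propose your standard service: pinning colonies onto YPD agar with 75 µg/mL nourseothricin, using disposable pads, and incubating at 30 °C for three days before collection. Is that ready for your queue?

Carryover between strains is the usual concern with pinning, but disposable pads take care of it.

I did pause over the cassette, because it depends on a recombinase staying repressed, and a small leak can have lasting effects. The MAL2 promoter isn't fully off on glucose in this species. Continual excision of the marker is probably why such strains grow badly in nourseothricin broth, where correct clones can appear to have failed.

That growth problem, however, arises in selective liquid, and your cells go directly from colony to plate. YPD agar at 75 µg/mL is an established way to propagate these W303 strains, and your temperature and timing suit it. We can run the standard service unchanged. Bring the source plates and their map, and collect the copies three days after pinning.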